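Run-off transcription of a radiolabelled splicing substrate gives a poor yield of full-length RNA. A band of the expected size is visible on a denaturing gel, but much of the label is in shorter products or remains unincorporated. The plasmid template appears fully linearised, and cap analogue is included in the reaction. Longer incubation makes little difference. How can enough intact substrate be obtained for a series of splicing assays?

The likeliest cause is that the labelled nucleotide is limiting, making the polymerase stall. Assuming you label with UTP, add cold UTP to 50 to 100 µM, with ATP and CTP at 500 µM. Specific activity falls, but is usually ample for splicing.

Low GTP in the capping mix can also limit yield, so try 200 to 250 µM with 1 mM cap analogue. Compare both changes in small reactions for an hour at 37°C, assembled at room temperature so spermidine does not precipitate the DNA.

If a smear persists, phenol-extract the template and use fresh reagents with RNase inhibitor. Persistent discrete bands suggest premature termination, so try 30°C.

Scale up the best condition, gel-purify the full-length RNA and freeze aliquots, using them within about two weeks.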